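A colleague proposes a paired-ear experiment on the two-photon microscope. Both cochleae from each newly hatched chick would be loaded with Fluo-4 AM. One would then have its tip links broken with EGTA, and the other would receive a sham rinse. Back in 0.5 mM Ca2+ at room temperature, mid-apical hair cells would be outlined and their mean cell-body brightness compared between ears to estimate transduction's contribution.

**Review:** The pairing is sound, but whole-cell outlines may understate the difference. Tip-link breakage before loading approximately halves lower-soma fluorescence. The punctate upper region seems to keep glowing, though nothing firmer than example images and single-cell profiles supports this.

Make the lower half the default. Add pretreatment images of the same cells, keep the detector unsaturated, and compare each half's fractional drop with the sham ear. If neither dims, check transduction and loading. Keep whole-cell outlines if both dim equally, and report the lower half if it dims more.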